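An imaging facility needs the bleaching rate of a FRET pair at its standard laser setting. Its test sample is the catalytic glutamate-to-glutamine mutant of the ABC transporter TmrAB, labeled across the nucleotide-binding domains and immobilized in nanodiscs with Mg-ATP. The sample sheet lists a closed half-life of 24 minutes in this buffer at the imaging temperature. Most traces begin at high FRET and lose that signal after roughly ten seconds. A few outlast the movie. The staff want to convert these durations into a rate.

The closed half-life is already known under the imaging conditions, and it is far longer than the traces. The derivation shows why this permits the ordinary calculation.

A closed, fluorescent molecule can lose high FRET by opening or by bleaching. If these are independent events with constant rates, the probability that neither has occurred by time t is

S(t) = exp(−t/τ_closed) × exp(−k_bleach × t).

The measured loss rate is therefore k_observed = k_bleach + 1/τ_closed.

The second term matters when the protein reopens within the life of the dyes. Neither a catalytic mutation nor a closed structure rules that out, since some mutants reopen as quickly as wild type. With an uncharacterized transporter, one would measure occupancy and dwell time for both mutant and vanadate-treated wild type. Here the lifetime is in hand, so proceed as follows.

1. Convert the half-life to a mean lifetime. This gives τ_closed = 1,440 seconds/ln 2, or about 2,100 seconds.
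2. Find the share of signal losses caused by opening. It is τ_observed/τ_closed, roughly 10/2,100, or half a percent, which is negligible here.
3. Select single molecules that begin at high FRET, and report how many others were excluded.
4. Time each from the start of illumination until its high-FRET signal disappears. For a trace that outlasts the movie, keep its duration but count no event.
5. Divide the number of losses, N, by the summed duration of all selected traces. Report this as k_bleach, with a relative standard error of about 1/√N.
6. Plot the surviving fraction on a logarithmic axis against time. An approximately straight line supports using one rate.

The dye lifetime is the reciprocal of that rate, about ten seconds for the closed state at this laser setting. The mutant serves as it is, and no additional trap or opening correction is needed.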